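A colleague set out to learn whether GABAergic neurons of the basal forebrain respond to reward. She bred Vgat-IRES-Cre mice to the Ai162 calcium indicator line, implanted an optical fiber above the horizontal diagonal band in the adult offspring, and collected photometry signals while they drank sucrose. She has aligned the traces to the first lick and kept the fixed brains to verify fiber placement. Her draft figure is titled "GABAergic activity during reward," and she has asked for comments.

Repeat the key recordings in Vgat-IRES-Cre mice given a Cre-dependent GCaMP virus as adults. Breeding in the indicator switches it on in cells that made Cre at any stage of life, and with this driver that can include most basal forebrain cholinergic neurons. A fiber sums their light with everything else, so the present traces cannot be assigned to GABAergic cells alone. Virus reports only Cre activity after surgery and labels very few cholinergic cells.

Start from the patching recipe of about 30 nl and four weeks of expression, then confirm in a pilot that coverage under the fiber is sufficient. Injected Cre-negative littermates should be essentially dark.

Outcomes are not uniform across labs or reporters, so examine both the saved and the new brains. Stain for ChAT, use in situ hybridization for Vgat, and calculate the fraction of indicator-positive cells carrying each marker. Aim for at least 95% Vgat-positive cells, with little ChAT overlap.

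A companion cholinergic experiment could reasonably use a ChAT-Cre cross, which usually matches viral specificity, provided staining confirms it.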